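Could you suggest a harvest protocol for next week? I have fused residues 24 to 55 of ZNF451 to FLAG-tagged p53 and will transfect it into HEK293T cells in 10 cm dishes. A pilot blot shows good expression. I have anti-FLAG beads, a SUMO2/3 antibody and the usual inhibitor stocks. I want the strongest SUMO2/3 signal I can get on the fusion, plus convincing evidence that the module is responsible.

Harvest without MG132 pretreatment. Although it is often added to protect conjugates, proteasome inhibition can reduce modification by this module, probably because SUMO2/3 becomes trapped on other proteins and the free pool shrinks.

To show that the module is responsible, mutate both of its SUMO-interacting motifs. A single mutant can still modify p53 in cells and repress its activity.

Express the intact fusion, double mutant, unfused p53 and a noncleavable linear p53-SUMO2 standard for 24 to 48 hours. Give a spare fusion dish 5 µM ML792 for four hours, which should erase genuine conjugates. Lyse cold with protease inhibitors and 20 mM N-ethylmaleimide, immunoprecipitate, and probe for FLAG and SUMO2/3. Divide the SUMO2/3 signal by FLAG, then by the standard's ratio, to approximate the fraction modified. Multiple SUMOs per molecule will inflate this estimate.

The evidence on MG132 is thin and laboratories report mixed results, so run treated and vehicle dishes side by side. Adopt the drug only if it clearly improves your signal.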